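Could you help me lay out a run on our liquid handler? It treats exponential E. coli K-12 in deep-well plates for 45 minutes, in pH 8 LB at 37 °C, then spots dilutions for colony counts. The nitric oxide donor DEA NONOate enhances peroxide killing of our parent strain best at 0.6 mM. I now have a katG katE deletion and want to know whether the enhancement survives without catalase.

Most people would dilute the peroxide for the mutant and dispense 0.6 mM donor as before. That will probably give a false negative. The high dose excels in the parent because it inhibits catalase. NO also promotes Fenton damage by blocking respiration, but that effect saturates near 0.03 mM donor, and extra NO protects against peroxide. Without catalase, these remaining effects can cancel.

Make 0.06 mM donor with 0.5 mM H2O2 your priority well. Around it, program rows of 0, 0.06, 0.15 and 0.6 mM donor and columns of 0, 0.25, 0.5 and 0.75 mM H2O2.

Convert counts to surviving fractions, S, and calculate I = log10[S(both) / (S(donor) × S(H2O2))]. Negative values mean sensitization. In the 0.5 mM column, expect it at 0.06–0.15 mM donor, with little or none at 0.6 mM.

Plates may lose NO differently from flasks, so, if possible, find the lowest dose that stops oxygen consumption in your wells and cover up to fivefold higher. Report no detectable additional target only if the whole grid lacks sensitization.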